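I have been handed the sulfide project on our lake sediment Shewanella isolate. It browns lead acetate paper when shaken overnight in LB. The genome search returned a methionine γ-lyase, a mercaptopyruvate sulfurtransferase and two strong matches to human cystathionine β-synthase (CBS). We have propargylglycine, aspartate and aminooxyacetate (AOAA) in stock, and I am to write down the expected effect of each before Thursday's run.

The usual approach pairs each inhibitor with its target and predicts less H₂S, but that counts only production. My strips report production minus consumption.

Those CBS matches are probably CysK and CysM, which consume sulfide by joining it to O-acetylserine. They need pyridoxal phosphate, the cofactor AOAA attacks. If the lyase keeps working, AOAA should darken the paper. I shouldn't round that down to "no change" because LB is rich, since this sink matters in S. oneidensis even in LB.

I'll check the annotated reactions first. If they agree, I predict a rise with 50 μM AOAA, a steep fall with 7.5 mM propargylglycine, and little change with 3 mM aspartate, assuming the lyase dominates.

I'll expose 2% lead acetate strips for about 20 hours, keep untreated controls pale enough to reveal an increase, normalize to cell density and quantify with methylene blue.

The evidence comes from one species, and CysK inhibition is inferred. To check it here, I'll request a cysK deletion. It should release more H₂S, respond little to AOAA and return to normal when complemented.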